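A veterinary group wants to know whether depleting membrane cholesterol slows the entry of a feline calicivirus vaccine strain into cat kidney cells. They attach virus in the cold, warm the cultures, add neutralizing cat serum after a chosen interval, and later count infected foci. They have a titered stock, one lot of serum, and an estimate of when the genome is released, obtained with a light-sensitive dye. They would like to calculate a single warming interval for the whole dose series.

Choose the interval from an untreated time course made with this virus, these cells and this serum, at the point where half the infectious virus escapes neutralization.

To see why, let N be the focus count without serum. If serum arrives after t minutes of warming, only a fraction E(t) still forms foci. The count is F(t) = N × E(t), so E(t) = F(t)/N.

If serum instantly stopped all surface virus and affected nothing else, E would track uptake, and its midpoint would precede genome release. But a focus requires successful infection despite the entire serum exposure. Antibody might hinder entry already in progress or delay detectable infection. Those explanations are untested, but the ordering can certainly fail. For human astrovirus 1, expect half-times of roughly 40 minutes for genome release, an hour for monoclonal escape and two hours for serum escape. Metapneumovirus, by contrast, can pass half-escape within ten minutes. Neither supplies a conversion factor for calicivirus.

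Now suppose treatment slows entry by a factor k, giving E(t/k). The observable difference is E(t) − E(t/k). Very early, both terms approach zero, and very late, both approach the plateau. The midpoint gives countable controls and room to see a decrease. The procedure follows from this.

1. Hold serum lot, dilution, exposure time and temperature constant, and recalibrate if any changes.
2. Confirm that E(0) is nearly zero. Otherwise, check neutralization and chilling.
3. Sample vehicle cultures at 0, 5, 10, 20, 30, 60, 120, 180 and 240 minutes. Go earlier if the first warmed point exceeds 0.5, and later if counts keep climbing.
4. Take the points on either side of 0.5 and calculate t½ = t₁ + (0.5 − E₁)(t₂ − t₁)/(E₂ − E₁).
5. Run the doses at t½, measuring N separately for each. Slower entry lowers E.
6. Check any delay with the dye assay by comparing fold changes. Subtracting half-times across assays does not time an intermediate step.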